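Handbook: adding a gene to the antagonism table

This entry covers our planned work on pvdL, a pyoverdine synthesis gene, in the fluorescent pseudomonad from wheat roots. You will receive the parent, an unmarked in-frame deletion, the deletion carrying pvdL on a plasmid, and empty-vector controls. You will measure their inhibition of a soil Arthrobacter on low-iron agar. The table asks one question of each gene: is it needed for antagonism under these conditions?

A pyoverdine mutant can mislead when its lost zone is taken to identify the inhibitor, because disrupting the pathway can abolish antagonism that pyoverdine alone does not explain. Naming a compound requires testing it purified, at the producer's level. The table, however, asks only whether the gene is needed. A clean, complemented deletion settles that whichever compound acts, so follow the standard procedure.

1. Verify the deletion by PCR and sequencing across the junction. This confirms that the intended region is gone and the reading frame is intact.
2. Grow three independent cultures of each strain, maintaining selection for plasmids. Separate cultures show whether the phenotype is reproducible.
3. Wash the cells in low-iron medium and adjust them to the same density. Washing removes antibiotic that could otherwise make a zone of its own.
4. Spot 5 µL of each onto one batch of antibiotic-free, low-iron agar and incubate them together. Trace iron and agar depth affect zone size, so both must be matched.
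5. Record colony growth before adding the indicator. Any growth defect belongs beside the result, because a gene can be required indirectly.
6. Overlay all plates from one indicator suspension, including a plate with no producer. That plate shows that the lawn can grow evenly on this medium.
7. Measure from the colony edge to the lawn edge at the same time on every plate. This keeps colony diameter from being counted as inhibition.
8. Compare the deletion with the parent, and the complemented strain with the empty-vector deletion. Restoration by the gene rules out an unrelated mutation as the cause of the loss.

When deletion removes the zone and complementation restores it, enter "pvdL is required for antagonism of this indicator on low-iron agar" and close the job without any chemical work.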